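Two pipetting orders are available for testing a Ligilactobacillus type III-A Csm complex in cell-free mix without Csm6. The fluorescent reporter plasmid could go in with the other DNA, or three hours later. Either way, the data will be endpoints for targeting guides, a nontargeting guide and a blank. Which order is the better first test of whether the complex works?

Each endpoint is background plus accumulated reporter, so relative expression is R = (targeting − blank)/(nontargeting − blank). An inactive complex should give R near one. Yet active L. salivarius Csm can also give R near one after pre-expression, an unexplained effect known from one guide in one extract. Delayed addition therefore cannot establish inactivity. Simultaneous addition can expose the hidden repression and requires no extra step. Since poor guides also give R near one, include several, some at early sites whose flanks cannot pair with the crRNA tag. Begin with everything together, and try both orders before accepting a negative.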